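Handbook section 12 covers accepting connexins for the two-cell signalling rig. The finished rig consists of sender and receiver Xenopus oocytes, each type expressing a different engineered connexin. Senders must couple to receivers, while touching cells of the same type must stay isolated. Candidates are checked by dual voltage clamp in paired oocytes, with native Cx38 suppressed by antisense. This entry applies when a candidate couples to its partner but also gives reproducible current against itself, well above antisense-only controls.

Most people would send the candidate back for redesign, and here that is correct. Oocyte self-coupling can mislead when a protein is destined for mammals, because it may be undetectable in mammalian cells. Such projects need a mammalian test before rejecting anything. This rig runs in oocytes, so the measurement already comes from the host that matters.

1. Reject the candidate in its present form, because it would join cells that must remain isolated. A clean result in HEK cells would not change that.

2. Revise its docking residues, and keep the original as a positive control so that you know each batch can reveal self-coupling.

3. Record both self-pairings and the intended pairing at the RNA doses used in the rig, because coupling depends on expression. Include antisense-only pairs to establish background.

4. Confirm that each new protein reaches the membrane, since a trafficking defect can resemble selectivity.

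5. Accept a pair when the partners couple and both self-pairings sit at background, with enough precision to exclude leakage that would disturb the rig.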